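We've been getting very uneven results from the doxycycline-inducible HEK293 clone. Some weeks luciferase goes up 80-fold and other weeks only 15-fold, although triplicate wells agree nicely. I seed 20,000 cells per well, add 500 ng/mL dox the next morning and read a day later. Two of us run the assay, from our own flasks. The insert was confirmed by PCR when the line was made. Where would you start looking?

I'd start with the raw counts from your good and bad weeks, looking at induced and uninduced wells separately. Fold induction is very sensitive to that small denominator, and tight triplicates point to something shared by the whole plate. Sort the runs by operator, flask, passage number and serum lot too.

If the uninduced signal rises in bad weeks, suspect tetracycline in the serum, which is my first bet, especially if you use different bottles. Reserve one lot of tetracycline-tested serum for both of you and grow the cells in it for a week before comparing. Light spilling from bright wells also raises the baseline, so use opaque white plates and leave a gap between groups. If uninduced counts are barely above blank, the ratio is just noisy, and you should report blank-subtracted signals instead.

If the induced signal falls, the likeliest cause is the state of the cells. Overgrown flasks can respond poorly, and separately kept cultures can silence the insert while remaining PCR positive. Thaw an early vial, maintain selection, split before 80% confluence and replace cultures after about 10 to 15 passages. Test both flasks for mycoplasma while you're at it.

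Aged dox or luciferase substrate is next. Keep dox in dark, single-use aliquots at minus 20 °C and dilute it on the day. Bring the luciferase reagent to room temperature, and fix the interval between adding it and reading.

The quickest experiment is for each of you to seed both flasks on one plate, with no dox, current dox and fresh dox. That shows whether the difference follows the cells, the hands or the drug. Add a parallel viability readout, since HEK293 cells are easily lost during washes, and freeze aliquots of one induced lysate as a detection control for future runs.

If even early cells in clean serum remain erratic, reclone and bank a low-background responder.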